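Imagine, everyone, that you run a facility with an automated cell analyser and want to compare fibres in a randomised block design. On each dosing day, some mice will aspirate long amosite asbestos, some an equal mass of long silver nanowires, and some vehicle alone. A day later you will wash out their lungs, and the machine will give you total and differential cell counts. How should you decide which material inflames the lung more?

Most people would sort the groups by granulocyte count, but that can put these two in the opposite order from their lesions. Long amosite damages the lung more than an equal mass of long silver nanowires, yet it can yield fewer granulocytes and may not even stand clear of vehicle. Your analyser sees only cells that were free in the airspaces. It never sees thickened interstitium or infiltrates around vessels and bronchioles. Total cells, protein and lactate dehydrogenase can miss those as well.

So here is what you do. Keep vehicle and a long-fibre control in every block, and report fibre number beside mass. For uniform wires, divide the dose mass by density × π × diameter² × length / 4.

Next comes the step that counts most. In well-replicated groups, lavage just one lung of each mouse and note how much fluid returns. Have the other scored blind for lesions, and stain both for neutrophils.

Now follow the result. If lesions and counts give the same order, lavage alone will serve. If they differ, and washing leaves a larger share of neutrophils behind with the low-count fibre, suspect undercounting, possibly from congested regions. If even its unwashed lung has few neutrophils, lean towards an accurate count with damage of other kinds. If the mice scatter widely, review your dosing.

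Where the orders differ, a sensible first attempt is to rank on both readouts. You can use two identically dosed sets of mice. Lavage one set three times with 800 μl of ice-cold sterile saline. Instil the unwashed lungs of the other with 10% formalin, fix for 4 hours, embed in paraffin, and stain 4 μm sections of every lobe with haematoxylin and eosin. Show the two rankings side by side, and declare no winner for a pair on which they conflict.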